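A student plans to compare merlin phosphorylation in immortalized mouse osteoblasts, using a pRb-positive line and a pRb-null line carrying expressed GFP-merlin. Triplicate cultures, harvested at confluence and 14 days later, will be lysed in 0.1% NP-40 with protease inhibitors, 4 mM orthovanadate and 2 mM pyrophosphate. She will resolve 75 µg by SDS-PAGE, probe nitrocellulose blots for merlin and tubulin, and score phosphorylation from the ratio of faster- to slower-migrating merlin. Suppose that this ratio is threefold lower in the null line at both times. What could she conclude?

I read slower-migrating merlin as the more phosphorylated form, usually associated with serine 518, so a lower fast-to-slow ratio would ordinarily suggest less active, hypophosphorylated merlin. But I need to know that the ratio means the same thing in both lines.

As described, only the null line carries GFP-merlin. Endogenous merlin runs near 70 kDa and the fusion near 100 kDa. If she counts the fusion as the slower form, she is measuring transgene expression. If she scores the fusion's own doublet, she is comparing a tagged, probably overexpressed protein with a native one, and its small phosphorylation shift will be harder to resolve. Even the endogenous doublet could change, because extra merlin competes for binding partners and inhibits Rac/PAK signalling, which controls its phosphorylation. A threefold ratio change needs only a move from 50% to 75% slow form, which these differences could plausibly produce. Tubulin cannot correct for them, and they would persist at both times.

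I also wonder what 0.1% NP-40 leaves behind. Hypophosphorylated merlin associates with poorly soluble junctional and cortical material in confluent cells, so a cleared lysate may underrepresent it. Recovery would have to differ threefold to explain everything, and stronger junctions in the pRb-positive line would push the result the opposite way. I therefore see extraction as a distortion of the magnitude more than the likely cause. Dephosphorylation during lysis worries me less, since pyrophosphate gives some serine/threonine phosphatase protection and both lines share the buffer.

She could conclude that the extracted merlin band pattern differs between these two lines, but not that pRb loss increases merlin phosphorylation. To test that, I would compare endogenous merlin in untransfected lines, including null cells with pRb restored, lyse directly in hot SDS, and confirm the band assignments with phosphatase treatment and a phospho-serine 518 antibody.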